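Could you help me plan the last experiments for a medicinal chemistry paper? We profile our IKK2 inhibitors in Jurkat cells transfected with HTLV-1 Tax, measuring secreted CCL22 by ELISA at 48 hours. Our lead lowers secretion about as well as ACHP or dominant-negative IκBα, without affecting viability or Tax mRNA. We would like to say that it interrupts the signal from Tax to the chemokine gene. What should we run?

Spend your effort on a comparison at equal Tax protein. Suppressing NF-κB in T cells can speed Tax turnover, whichever promoter you use and with little change in transcript. Your lead and both benchmarks might therefore lower CCL22 by removing the stimulus. Adding M22 would not settle it, as that mutant can be unstable too.

Begin by keeping the pellets from your ELISA wells and quantifying Tax on a linear-range immunoblot. Published results are mixed, and your cells may show no loss.

If they do lose Tax, make a calibration curve of CCL22 fold induction versus Tax protein, using graded wild-type plasmid, constant total DNA and vehicle only. Then compute (treated fold − 1)/(calibration fold at the same Tax − 1), wherever the calibration is clearly above background. Values substantially under one support interrupted signaling. Values close to one leave depletion as a sufficient explanation.

Finally, because secreted chemokine accumulates while Tax is changing, sample soon after dosing and see whether nascent CCL22 RNA drops while Tax is still intact.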